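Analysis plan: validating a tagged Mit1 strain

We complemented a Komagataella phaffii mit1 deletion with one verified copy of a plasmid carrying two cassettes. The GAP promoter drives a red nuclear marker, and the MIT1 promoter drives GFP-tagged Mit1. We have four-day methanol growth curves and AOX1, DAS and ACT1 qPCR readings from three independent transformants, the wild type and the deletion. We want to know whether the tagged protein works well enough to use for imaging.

The natural first move is to compare the single-copy transformants directly with the wild type, and that is the right analysis here. It would mislead if GAP were the only promoter supplying Mit1. Native expression climbs sharply on methanol while GAP-driven supply can fall, so a sound protein could look defective and copy number would need titrating. In this plasmid, GAP drives only the nuclear marker. Mit1 retains its methanol-induced promoter, so we will run an ordinary complementation analysis.

1. Estimate each culture's lag, and obtain its growth rate from the slope of ln(OD) against time during exponential growth.
2. Normalize AOX1 and DAS to ACT1, using glucose-grown wild type as the common calibrator.
3. Confirm that the deletion fails to grow on methanol and induces these genes poorly.
4. Report differences from the wild type with confidence intervals, treating independent transformants as biological replicates.

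If growth and induction are close to wild-type levels, imaging will proceed. If they fall short, we will check the construct and try the tag at the other end.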